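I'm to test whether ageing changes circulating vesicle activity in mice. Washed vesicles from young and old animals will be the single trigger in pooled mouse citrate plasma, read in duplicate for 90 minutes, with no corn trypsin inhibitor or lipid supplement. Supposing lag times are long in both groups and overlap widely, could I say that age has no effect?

Both groups would be barely moving a system that has its own restraints. In that range, small well-to-well differences become large timing differences, and assay scatter can pass for biological overlap.

Human plasma behaves this way because tissue factor pathway inhibitor (TFPI) holds weak vesicles back. Mouse plasma may too, in which case I could miss a real age effect. Discordant duplicates and unfinished tails would support that suspicion.

Doing without the additives leaves TFPI untouched, so I'll try antibody blockade before concluding anything. I need an antibody that inhibits mouse TFPI, titrated from the human conditions of 100 µg/mL for 15 minutes at 37°C. I'll also screen collection tubes and syringes for low contact activation. I'll compare ages only once weak samples finish reproducibly and antibody-treated plasma alone stays flat throughout.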